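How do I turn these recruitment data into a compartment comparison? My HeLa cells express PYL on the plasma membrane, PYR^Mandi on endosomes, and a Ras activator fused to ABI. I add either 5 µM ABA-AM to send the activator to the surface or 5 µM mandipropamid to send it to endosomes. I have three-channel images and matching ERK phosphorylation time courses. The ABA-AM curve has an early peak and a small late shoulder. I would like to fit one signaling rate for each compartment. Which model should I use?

**Best answer:** Before fitting, find out where ABA-AM sends your activator. Although PYR^Mandi is described as ABA-insensitive, 5 µM ABA-AM makes it bind ABI weakly, even with PYL competing. Your surface curve may therefore include endosomal signaling, which a fit would credit to the wrong compartment. Mandipropamid does not detectably activate PYL, so that curve should be fine.

Measure ABI colocalization with each receptor before and after treatment in your existing images. Then titrate ABA-AM downward, including cells that lack PYL, where any induced endosomal recruitment reveals the leak. Start near 200 nM. Expect off-target binding below 10% there, with PYL recruitment in about ten minutes. That guidance rests on limited COS-7 evidence, so confirm both in HeLa.

Repeat the ERK time course at your chosen dose, and interpret the shoulder only then. Use the measured amount of activator at each site as the model input, because equal concentrations of these ligands need not recruit equal amounts.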